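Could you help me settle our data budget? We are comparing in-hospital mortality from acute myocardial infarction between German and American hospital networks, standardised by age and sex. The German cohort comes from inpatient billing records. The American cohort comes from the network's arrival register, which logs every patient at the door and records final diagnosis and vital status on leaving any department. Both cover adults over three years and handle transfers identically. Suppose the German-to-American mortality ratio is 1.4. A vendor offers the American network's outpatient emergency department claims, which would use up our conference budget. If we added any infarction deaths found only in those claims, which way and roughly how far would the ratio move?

We should follow the same patient through both systems, someone who arrives with an infarction and dies before reaching a ward. In America that encounter can be billed as outpatient care, so a cohort drawn from inpatient claims could miss the death and flatter the network. But our American cohort comes from the door register. This patient is logged on arrival, and diagnosis and vital status are recorded on leaving the emergency department. The vendor would be selling us a second record of a death we already count.

What could appear only in the claims? There may be occasional registration failures, or deaths labelled cardiac arrest in the register and infarction on the bill. Nothing we have suggests either is common, and the latter would be diagnostic disagreements as much as recovered cases. Deaths after discharge fall outside our outcome, while transfers are already handled identically.

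Any real additions would raise American mortality and lower the ratio, so we can ask how many it would take to matter. Ignoring the small increase in the denominator, 1% more deaths would take 1.4 to about 1.39, and 2% would give 1.37. Reaching even 1.3 would require about 8% more deaths, which is hard to credit for a register covering every arrival. Age and sex weighting would scarcely alter that arithmetic.

The sources do still differ, because German inpatient billing might omit some deaths before admission, which would make our ratio too low. Both might also miss infarctions never diagnosed before death. American outpatient claims cannot repair the first problem and would largely share the second, so neither strengthens the case for buying them.

Let's keep the conference budget and decline the claims. I expect the ratio to stay at about 1.4, with any movement downward and probably no more than 0.01 to 0.03. I am confident the change would be immaterial, because our register already includes emergency department deaths.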